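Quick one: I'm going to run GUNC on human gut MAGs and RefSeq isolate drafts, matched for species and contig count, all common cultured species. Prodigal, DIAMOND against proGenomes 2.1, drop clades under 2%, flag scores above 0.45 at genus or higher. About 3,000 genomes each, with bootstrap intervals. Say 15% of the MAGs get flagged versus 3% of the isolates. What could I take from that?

The obvious reading is that the MAGs are chimeric about five times as often as the isolate drafts. The gap is 12 percentage points, with a rough 95% margin of 1.5.

Reference bias could undo that if one set came from lineages that proGenomes covers poorly or labels inconsistently. But you've matched species, and all are common cultured organisms, so both sets face essentially the same coverage and taxonomic quirks. Matching contig count also removes fragmentation as an explanation. The database could shift the absolute rates somewhat, but is very unlikely to create that gap.

The reading holds: for these species, your MAGs carry detectable chimerism at genus level or above substantially more often.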